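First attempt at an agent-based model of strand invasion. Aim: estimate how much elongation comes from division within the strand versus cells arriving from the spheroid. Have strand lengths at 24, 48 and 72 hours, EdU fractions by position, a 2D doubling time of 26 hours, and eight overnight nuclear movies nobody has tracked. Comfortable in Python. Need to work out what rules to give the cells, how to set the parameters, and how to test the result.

Start with a one-dimensional chain model, and track the movies before fitting it. They measure arrivals and divisions directly, whereas lengths alone can be fitted by many combinations of the two.

1. Track two movies first, using TrackMate with StarDist or Cellpose and correcting by hand, then do the rest. Define a fixed strand base and record crossings in both directions, divisions, tip speed and nuclear spacing. If tracking is difficult, just count crossings and divisions manually.
2. Keep the rules minimal. The leader advances at its own speed, neighbors are joined by overdamped springs, cells enter when a gap opens at the base, and division inserts a daughter whose rest length grows gradually. NumPy is enough, with steps of about a minute, reduced until the results stop changing.
3. Take speed, spacing and entry rate from the movies. Average division rate is roughly the EdU fraction divided by S-phase duration plus pulse length, so 30% labeling with an eight-hour S phase and a two-hour pulse gives 0.03 per hour. Use the 2D rate, 0.027 per hour, only as a sanity check. Draw cycle times from a gamma distribution with about 20% variation, and randomize starting ages.
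4. Check divisions per cell-hour at each position against the EdU profile. Cells can drift tipward in G2, so EdU may underestimate front divisions and miss cells that replicated in the spheroid. This may not hold in your line, so align about a hundred tracks backward from division and average signed velocity relative to the tip. If cells gain on it in the last four hours or so, add forward-biased neighbor swaps in G2 and use EdU to fit S-phase entry.
5. Initialize from the 24-hour lengths, fit remaining parameters to 48 hours, and hold back 72 hours and two movies for testing. Compare distributions over a few hundred simulations, and check that you can recover known parameters from synthetic data.
6. Report the share of added cells from births versus net arrivals, with stretching counted separately. Bootstrap by spheroid and vary S phase from six to ten hours. Also simulate switching division off, which can give a different answer because arrivals may compensate.

The strongest test is to predict a division block, then run it with about 2 µg/mL aphidicolin for 24 hours, confirming that EdU disappears. Move to a 2D Cellular Potts model in CompuCell3D only if strands are several cells wide or simple swaps can't reproduce leader turnover.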